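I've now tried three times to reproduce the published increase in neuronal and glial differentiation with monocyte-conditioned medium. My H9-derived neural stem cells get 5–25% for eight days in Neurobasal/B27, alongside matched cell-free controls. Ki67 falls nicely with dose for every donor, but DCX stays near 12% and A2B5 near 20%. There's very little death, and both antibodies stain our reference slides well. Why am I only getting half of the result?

My best bet is the Neurobasal, which can mask this differentiation response while Ki67 still falls. That isn't firmly established, so compare it with KnockOut DMEM/F-12 plus 2% B27, using the same conditioned batch and matched controls. Use cells below passage 10, since later passages can lose the A2B5 response and weaken the DCX response. Include 10 µM DAPT and 10 to 20 ng/ml BMP4 separately as neuronal and astroglial controls, since reference slides only validate staining.

If both stay flat, stain for SOX2, GFAP, S100B and HuC/D. Retained SOX2 without S100B or HuC/D suggests quiescence, especially if growth resumes after washout. More GFAP/S100B double positives suggest astrocytes, while more HuC/D means DCX is missing neurons. Timing comes next, so fix at days 4, 8 and 14, counting absolute numbers too.

If the positive controls fail, check that your B27 contains vitamin A. If only they work, suspect the conditioned medium, especially any containing serum, and ask the authors for their monocyte isolation and stimulation details, ideally with an active aliquot.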